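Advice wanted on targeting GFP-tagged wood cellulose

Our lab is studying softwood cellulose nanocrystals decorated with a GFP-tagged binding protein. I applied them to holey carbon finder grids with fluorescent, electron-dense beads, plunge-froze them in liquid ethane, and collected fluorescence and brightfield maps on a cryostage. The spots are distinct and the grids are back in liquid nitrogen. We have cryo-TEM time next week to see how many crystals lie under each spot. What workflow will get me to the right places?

Ordinary bead-based registration will do the job. It breaks down when crystals are mapped in liquid and the grid is then dried, because the retreating water moves and clumps them individually. That is the case for depositing them in about 1% gelatin. Your grids were frozen before mapping and will stay frozen in the TEM, so the ice already holds everything in position and there is no drying step.

1. Before the session, overlay the GFP, bead and brightfield channels, correcting any color offset. Mark targets in intact squares, away from the bars, with several beads around each.
2. Note the finder letters and an asymmetric feature, so that you can recognize a rotated or flipped view.
3. Transfer the grid with precooled tools. Keep it near liquid nitrogen temperature and away from humid air, since warming lets the ice crystallize and frost hides targets.
4. Collect a low-magnification TEM atlas and match it to the brightfield map. Discard squares with thick ice, cracks or heavy contamination.
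5. Take a low-dose, medium-magnification image of each remaining square, and identify the same beads in both microscopes.
6. Fit a transformation from fluorescence coordinates to TEM coordinates. An affine fit needs at least three beads that are not in a line, but use more, spread around the targets.
7. Leave out one bead at a time and compare its predicted position with its actual position. This estimates how far from each target you should search.
8. Focus on nearby carbon, then record each target under low-dose conditions.
9. Confirm that neighboring crystals reproduce the pattern of fluorescent spots, and count the crystals at each one.

Base your counts on the electron images, because one fluorescent spot can cover several crystals. If you need any more fluorescence images, take them before the TEM session, as the beam damages GFP.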